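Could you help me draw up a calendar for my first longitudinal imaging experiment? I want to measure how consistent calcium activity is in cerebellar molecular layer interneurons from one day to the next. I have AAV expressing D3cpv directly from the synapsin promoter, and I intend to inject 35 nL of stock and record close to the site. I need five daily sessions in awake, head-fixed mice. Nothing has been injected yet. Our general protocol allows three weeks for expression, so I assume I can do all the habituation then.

Your whole experiment should be over within ten days of injection. These interneurons become bright enough by days 3–4, but may remain usable only until about day 6, or about day 12 with mannitol. Their axons then bleb, and death follows in two to four days. Waiting three weeks could put you one to two weeks too late.

1. **Extend the window.** Add intraperitoneal mannitol (15%, 30 mL/kg, 15 minutes before the virus) to your animal protocol. With injection as day 0, your provisional deadline is day 10. Without mannitol it would be day 5, too soon for your design.

2. **Count backward.** The latest start is deadline − (sessions − 1) × spacing, which gives 10 − 4 × 1 = day 6. Reserve days 5–9 and keep day 10 free.

3. **Prepare the mice beforehand.** Complete handling, apparatus familiarization and any injection habituation before surgery. Allow about three days of recovery, then introduce head fixation and map cells on days 3–4 if the animals are well. If they need longer training, fit headplates in an earlier operation.

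4. **Pilot your batch and dose before committing the cohort.** Collect stacks of the same cells every two to three days from day 3. Watch for beaded basket axons, swollen somata and missing cells, and put the deadline two to three days before the first change.

5. **Keep checking.** Take stacks at every session and around day 12, and flag recordings made shortly before damage appears. Damage in fields you have never imaged argues against the laser as its cause. Counterbalance any treatments you add. Neither moderate brightness nor normal resting calcium proves a cell is healthy.

The evidence for these dates is slim, and the mannitol timing assumes that the window is implanted a day after injection. Same-day implantation may behave differently, and lower titers or more distant cells may give you much longer. Keep the early booking unless your pilot shows that they do.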